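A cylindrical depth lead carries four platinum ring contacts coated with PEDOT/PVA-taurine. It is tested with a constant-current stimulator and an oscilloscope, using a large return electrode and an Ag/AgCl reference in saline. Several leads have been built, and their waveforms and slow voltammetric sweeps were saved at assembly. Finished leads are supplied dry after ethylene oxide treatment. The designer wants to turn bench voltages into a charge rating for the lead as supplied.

Take the rating waveforms from leads that have been dried, sterilised, aerated and fully rehydrated. The reason follows from how the voltage arises.

A current step first produces an immediate resistive jump, the access voltage Va. The interface then polarises as charge accumulates. If Vend is the voltage against Ag/AgCl at the close of the cathodic phase, the polarisation is E = Vend − Va, keeping both signs. Apply charge-balanced biphasic pulses of fixed phase width w, such as 100 microseconds, and raise the current magnitude I until E = −0.6 V. A ring of diameter d and length h has geometric area πdh, so:

Charge injection limit = Iw/(πdh).

Since w, d and h are fixed, the limit depends on how much charge the coating can exchange within one brief phase. A slow sweep also counts charge that moves too slowly to help. Storage capacity can thus appear preserved while the limit falls, and a fall is what you should expect after drying and ethylene oxide. Assembly waveforms would then overrate the lead.

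The equation cannot predict how far it falls, and the supporting evidence is slim, so pair your measurements. Record limit, impedance and storage capacity after 24 hours in buffered saline, then repeat identically after processing. Average the four rings and form R = mean after/mean before for each lead. Leads that are merely dried and rehydrated show how much drying contributes. Derive the rating and its tolerance from the sterilised means.

Insertion has its own ratio, whose denominator must be the sterilised value, or it would include R. Advance test leads into 0.6% agarose at 2–6 mm/s and measure during and after insertion, expecting little additional change. Check visually for detachment, although passing in gel does not guarantee survival in tissue. Choose low-swelling coatings and implant them dry, once only. Because tissue changes the interface, measure E again there at the intended width.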